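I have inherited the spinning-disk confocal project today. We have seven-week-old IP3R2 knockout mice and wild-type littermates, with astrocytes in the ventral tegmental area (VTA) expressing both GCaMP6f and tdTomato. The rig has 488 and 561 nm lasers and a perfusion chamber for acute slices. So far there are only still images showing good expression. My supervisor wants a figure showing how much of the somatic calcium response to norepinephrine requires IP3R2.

Everything depends on having a wild-type response, so those animals go first. Norepinephrine at 10 μM can activate almost all VTA somata, but some preparations show nothing obvious, and nobody knows why labs differ. If mine are flat, I will try hippocampal astrocytes as a positive control and postpone interpreting knockouts.

I also cannot just score cells as on or off. Most knockout somata may still respond, with a plateau around a third the height of wild-type oscillations. The evidence is narrow, so my own traces must settle whether that happens here.

1. I will outline somata using tdTomato, since choosing flashing cells would exclude weak responders.
2. With TTX in the bath, I will record three baselines at 488 nm, followed by three minutes of 10 μM norepinephrine.
3. I will calculate ΔF/F0 = (F − F0)/F0 with F0 fixed before the drug. A rolling baseline could swallow the plateau.
4. I will mark onset where the whole field passes its baseline mean plus two standard deviations, then analyze the next minute, before activity fades.
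5. I will call a soma responsive above its baseline mean plus four standard deviations.
6. I will build the figure around maximum amplitude, area under the curve and example traces. Ratios to wild type matter because absolute values depend on the rig. Peak frequency is out, since plateaus lack separable peaks.

To identify any remaining signal, I will wash out, reapply with a blocker, and compare second-to-first ratios against blocker-free slices. Prazosin at 10 μM should nearly eliminate wild-type responses. Knockout responses should vanish with 50 μM cyclopiazonic acid, started right after the first application, or with 100 μM 2-APB. The latter also blocks store-operated entry, so I need to see the response survive 25 μM BTP-2. Even then, other IP3 receptors would only be the probable explanation.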